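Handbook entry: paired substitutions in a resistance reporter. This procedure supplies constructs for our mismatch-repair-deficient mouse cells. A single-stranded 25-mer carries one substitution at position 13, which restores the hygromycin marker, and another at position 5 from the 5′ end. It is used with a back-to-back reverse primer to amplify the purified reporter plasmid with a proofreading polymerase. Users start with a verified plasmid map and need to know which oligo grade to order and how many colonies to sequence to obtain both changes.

Outer changes get lost when an oligo edits a chromosome inside mammalian cells, where its 5′ arm is apparently removed by an endonuclease. There, three phosphorothioate linkages just 3′ of the change protect it. Here the oligo is a PCR primer in a tube of purified components. Its 5′ arm stays in the product and is copied in later cycles, so standard mutagenesis applies.

1. Order ordinary desalted DNA primers, because no cellular nuclease meets them.
2. Set the annealing temperature with the mismatches in mind, since they weaken binding in the first cycles.
3. Amplify from little template and check the product on a gel to confirm full length.
4. Digest with DpnI to remove methylated parental plasmid, the main source of unedited colonies.
5. Phosphorylate, ligate and transform a cloning strain, since the linear product must be circularised to propagate.
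6. Sequence three or four colonies. Both changes should travel together, but read the junction and whole reporter to catch truncated primers and polymerase errors.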